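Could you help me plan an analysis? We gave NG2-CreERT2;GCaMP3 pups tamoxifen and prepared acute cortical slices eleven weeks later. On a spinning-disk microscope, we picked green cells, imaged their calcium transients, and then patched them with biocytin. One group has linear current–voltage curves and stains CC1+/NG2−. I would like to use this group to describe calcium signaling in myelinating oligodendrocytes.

Analyze that group as differentiating, putatively premyelinating oligodendrocytes. Native GCaMP3 fluorescence fades as these cells mature, so choosing green cells tends to exclude myelinating ones, even eleven weeks after tamoxifen. Linear curves and CC1 both appear before myelin does.

Stain the filled cells for myelin basic protein (MBP) and examine thin confocal sections, trusting negatives only where nearby myelin stains at equal depth. Reserve "myelinating" for cells whose processes join MBP+ sheaths. Evidence for the fading is qualitative, so check whether anti-GFP reveals additional, sheath-bearing cells in fixed tissue.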